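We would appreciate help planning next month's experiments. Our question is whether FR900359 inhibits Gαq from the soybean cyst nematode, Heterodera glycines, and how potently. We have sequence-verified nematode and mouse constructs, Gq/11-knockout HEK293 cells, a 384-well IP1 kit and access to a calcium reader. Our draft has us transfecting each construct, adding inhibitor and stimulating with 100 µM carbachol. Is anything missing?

You need two more plasmids, the folding chaperone RIC-8A and the M3 receptor, and you should use them together from day one. Mouse Gαq works through endogenous M3, but a nematode version can give no response at all. It can remain silent with either addition alone, so successive rescue attempts could lead you to abandon both. Separate limits on folding and coupling are a plausible cause, though not an established one.

1. For each 10 cm dish of 2.8 million cells, combine 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine.
2. Alongside it, prepare Gαq alone, Gαq with RIC-8A and Gαq with M3. Give all four a matched control without Gαq, keeping total DNA constant with empty vector. This is your own check of the advice, which matters because the joint requirement rests on one protein with one receptor and results elsewhere are mixed.
3. Include mouse Gαq to validate the assay. Its success will not show that the conditions suit your protein.
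4. Wait 48 hours, then dispense 50,000 cells per well. Stimulate in LiCl buffer for 40 minutes at 37 °C, covering carbachol concentrations from zero to 100 µM.
5. Convert readings to IP1 concentrations and take stimulated minus unstimulated. Keep a condition only if this difference grows with dose and surpasses the matched control across three independent transfections. Should every curve be flat, look at expression and localization before concluding that the protein is inactive.
6. Pick the carbachol dose from your curve. The response can peak below 100 µM, so your proposed dose may not be best.
7. Titrate FR900359 against vehicle at that dose, then confirm inhibition by calcium mobilization. Report each assay's potency with its agonist dose, because the two estimates can differ substantially.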